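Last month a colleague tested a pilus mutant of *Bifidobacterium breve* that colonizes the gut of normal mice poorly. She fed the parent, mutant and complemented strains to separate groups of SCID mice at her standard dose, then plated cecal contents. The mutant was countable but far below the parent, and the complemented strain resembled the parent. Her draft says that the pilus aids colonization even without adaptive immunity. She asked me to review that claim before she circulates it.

Keep the claim and circulate the draft, with no further mouse work. She should report the dose, the mean log10 parent count minus the mean log10 mutant count, and a confidence interval. The complemented strain belongs in the same figure, since it ties the defect to the gene.

Borrowing a dose from normal mice causes trouble when the strains come out equal in the immunodeficient ones. A permissive host can let a weak colonizer catch up, so the match may be wrongly credited to the loss of immunity. Had she seen that, I would have asked for at least one tenfold lower dose in SCID mice.

Her mutant, however, stayed far below its parent in those animals. The standard dose already exposes the defect, and a dose series would spend mice on a question she has answered.

Her wording also stops in the right place. The pilus contributes something independent of adaptive immunity, perhaps attachment or tolerance of innate defenses, and an additional role against adaptive responses remains possible.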